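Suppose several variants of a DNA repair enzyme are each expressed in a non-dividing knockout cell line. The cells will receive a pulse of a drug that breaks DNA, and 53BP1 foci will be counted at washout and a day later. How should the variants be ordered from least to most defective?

The proposed order rests entirely on a protein gathering at breaks. A focus requires both damage and a cellular response, so its disappearance does not establish rejoining. Indeed, in quiescent cells after camptothecin, TDP1 H263A looks milder than H493R by foci, yet worse by neutral comet at double the dose, perhaps through weak signalling of leftover breaks.

Comet tails come from broken DNA itself. It follows that every variant needs both assays at one dose, untreated, at washout and at 24 hours. Wherever tails outlast foci, order the variants by their tails.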